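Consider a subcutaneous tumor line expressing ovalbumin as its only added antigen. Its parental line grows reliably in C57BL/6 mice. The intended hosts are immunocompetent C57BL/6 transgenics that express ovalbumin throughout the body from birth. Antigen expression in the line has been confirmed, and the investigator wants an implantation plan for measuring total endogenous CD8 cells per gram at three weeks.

Net growth equals proliferation minus killing. Foreign antigen increases early CD8 killing, so grafts can fail. One 200 µg intraperitoneal anti-CD8 dose at inoculation removes that term temporarily. Antigen persists, and abundant CD8 cells with exhaustion markers appear by about week three. Because later immunotherapy might suffer, such work requires undepleted treated controls and CD103 staining.

Here, ovalbumin is self, so tolerance removes the extra killing term already. Implant the usual inoculum without depletion, monitor growth, harvest at three weeks, and divide each tumor's CD8 count by its mass.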